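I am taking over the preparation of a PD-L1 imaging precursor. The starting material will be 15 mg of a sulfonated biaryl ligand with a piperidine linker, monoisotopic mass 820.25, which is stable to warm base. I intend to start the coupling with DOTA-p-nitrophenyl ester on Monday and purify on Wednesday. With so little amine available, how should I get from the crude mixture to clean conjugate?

The tempting plan is to see the amine vanish and collect whichever peak has the right mass. But this reagent can leave some of my conjugate carrying one, two or three extra p-nitrophenyl groups. I would be discarding those with the impurities, or might even write off the reaction because it looks so untidy. Heating clears them in this class of ligand, and the likely reason is that they shed the extra groups and become product.

On Monday I'll start the coupling in dry DMF with DIPEA at room temperature. It should need about 48 hours, with consumption of the amine as my endpoint.

On Wednesday I'll search the LC-MS using M = 820.25 + 386.18 + 121.02n. That puts the product at 1206.43 and the adducts at 1327.45, 1448.47 and 1569.49. These are neutral masses, so I must convert them to the ions I am observing. If the three adducts are absent, I can go directly to purification.

If they show up, the flask stays off the evaporator and gets no acid. I'll stir it as it is at 70 °C for 3 hours, which is a working recipe and not an optimised one. Then I'll rerun the LC-MS. I want to see 1206.43 grow, since disappearance of the heavier species wouldn't by itself prove recovery. For stubborn adducts, I'll try more time or a little water on an aliquot first.

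After that I'll cool the mixture, remove the DMF and run C18 HPLC in water/acetonitrile with 0.1% TFA, watching 317 nm to find the p-nitrophenol.

I can budget for a yield between about a third and three-quarters. I won't promise a gain over purifying immediately, because that hasn't been demonstrated. Heating is still my best bet with this ligand, so I'm reserving Wednesday for LC-MS and the heating block and moving HPLC to Thursday.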